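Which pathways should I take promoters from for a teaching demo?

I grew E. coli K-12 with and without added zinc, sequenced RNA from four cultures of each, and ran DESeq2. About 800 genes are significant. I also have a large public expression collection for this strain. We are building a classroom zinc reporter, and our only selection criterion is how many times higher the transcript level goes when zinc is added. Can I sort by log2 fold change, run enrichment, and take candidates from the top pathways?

Best answer: Yes. That ranking misleads when you ask which pathways respond unusually strongly for them. Genes that vary widely under most conditions then crowd out tightly controlled ones, and you would regress out this transcriptional plasticity, estimated from a large expression collection.

Your criterion, however, is the size of the induction itself. A fiftyfold rise meets it equally well whether or not that gene often swings so far, and adjusting could demote your best candidates. Sort by unadjusted log2 fold change and test the leading promoters in your reporter.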